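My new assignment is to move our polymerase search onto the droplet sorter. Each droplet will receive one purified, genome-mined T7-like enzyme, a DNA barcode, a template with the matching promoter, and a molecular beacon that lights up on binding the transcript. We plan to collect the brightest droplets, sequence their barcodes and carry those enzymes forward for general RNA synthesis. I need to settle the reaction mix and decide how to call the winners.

A quick sort in T7 buffer could score an enzyme as mediocre when I had simply run it away from its optimum. In short-aptamer fluorescence assays, some T7 and SP6 relatives are roughly two to six times brighter at pH 6.5 than at 7.5. That is a different readout from beacons in droplets, so I can't assume the same gain, but nothing in our application ties us to 7.5.

I'll make two emulsions, one at pH 6.5 and one at 7.5, with barcoded T7 as the reference in each. A single compromise run at 7 won't serve, because most of the aptamer gain has vanished there. I also need a buffer that really holds 6.5, which Tris does poorly. Each enzyme gets shortlisted on whichever run gives it the better signal.

Before any winner goes into production, I'll transcribe our actual template in tubes at both measured pH values in one buffer and load equal volumes on a denaturing gel. The full-length band will decide which condition we adopt.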